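Producing active reductive dehalogenases in stock E. coli

Reductive dehalogenases need cobalamin and two [4Fe-4S] clusters, and the usual host, BL21(DE3), can give little activity. With identical plasmids, the chloroform dehalogenase TmrA under a trc promoter gives about fivefold more product in DH5α lysates. Even without a B12 uptake helper plasmid, DH5α gives over tenfold more than BL21(DE3) with T7-driven TmrA and an arabinose-driven helper.

Gentler expression might favour folding, but this hasn't been shown, and promoter choice cannot explain the gap with identical plasmids. In BL21(DE3), trc with an arabinose-driven helper can give no detectable activity.

Do not omit the high-copy, nominally T7-driven helper, pRSFDuet-BtuCEDFB, just because DH5α lacks T7 polymerase. It raises the activity of TmrA and the debrominase Ros_A3X954 by increasing cofactor loading, roughly doubling cobalt and iron in both, and doubling TmrA activity. How it improves loading in this host is unknown.

The conditions below are workable, though not proven best.

1. Put the codon-optimized, His-tagged gene in pTrcHisA, and transform DH5α with it and the helper.
2. Grow aerobically at 37 °C in Terrific Broth with ampicillin and kanamycin, each at 50 µg/mL. Add 1 µM hydroxocobalamin at OD600 0.4–0.6.
3. At OD600 0.8–1.0, chill, seal and purge with nitrogen for an hour. Add cysteine, ammonium ferric citrate and 1 mM IPTG, then shake for 12 hours at 15 °C. Keep later steps anoxic.
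4. Lyse each gram of cells in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 5% glycerol and 0.1% Triton X-100. Assay 500 µL cleared lysate in 2 mL without headspace, overnight at room temperature, with 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and substrate (1 mM chloroform for TmrA).
5. Purify each new enzyme and divide moles of cobalt by moles of protein. Full loading is one cobalt, eight irons and eight sulfides. Even with the helper, cobalt loading can be nearly full or only a tenth, depending on the enzyme.

The host advantage is established only for TmrA. Other K-12 strains, and trc versus T7 with the same helper, remain open comparisons. When specific activity matters most, try a strain engineered for iron-sulfur assembly. With a different vector, its purified TmrA may be about twentyfold more active, though that isn't established side by side.

Before scaling up, compare both stock hosts with and without helper, measuring product from equal cell masses early and overnight, alongside a TmrA control. Use whichever combination wins. If only TmrA works, examine solubility, cobalt and other substrates. If TmrA also fails, troubleshoot oxygen exclusion and the reductant. If you cannot compare, use DH5α with the helper.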